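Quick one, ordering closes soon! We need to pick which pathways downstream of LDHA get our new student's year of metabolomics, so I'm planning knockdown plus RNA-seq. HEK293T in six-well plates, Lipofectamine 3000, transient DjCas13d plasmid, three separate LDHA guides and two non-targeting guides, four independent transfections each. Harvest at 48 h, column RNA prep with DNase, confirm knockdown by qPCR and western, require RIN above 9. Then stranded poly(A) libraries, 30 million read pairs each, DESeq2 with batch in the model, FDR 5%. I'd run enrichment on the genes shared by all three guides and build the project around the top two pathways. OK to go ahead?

A year's work will rest on these expression changes being caused by LDHA loss. Transfection stress is shared with the non-targeting controls, and sequence-specific off-targets are unlikely to recur across three guides. Residual protein at 48 hours could weaken the response, but the western will reveal that. LDHB may also buffer the metabolic effect, which would tend to shorten the gene list rather than create a false one.

The harder issue comes from pairing this nuclease with this target. Knockdown comparisons assume that the reagent does little beyond removing its intended RNA. Cas13d, however, becomes an active ribonuclease on binding its target and can then cut bystander transcripts. That damage tends to rise with target abundance and enzyme level. LDHA is a very abundant message, and transient plasmid expression in HEK293T supplies plenty of enzyme. DjCas13d may be cleaner than other variants, but findings on abundant transcripts are mixed across labs, and good behaviour on modestly expressed targets would not guarantee it here.

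The planned controls cannot separate this from LDHA biology. Non-targeting guides leave the nuclease inactive, whereas all three effective guides activate it, so taking their shared genes would retain any collateral response. A RIN above 9 argues against gross ribosomal RNA damage but does not exclude messenger RNA loss, and DESeq2 normalization can conceal a broad decline. The resulting shifts in stress, translation or mitochondrial genes could look convincingly like metabolic adaptation.

Collateral cleavage is a substantial risk to the pathway ranking, though not a certainty, so make one change before ordering. Add an arm that lowers LDHA without Cas13, using two independent siRNAs and their own matched control, and sequence it alongside the rest once comparable protein depletion is confirmed. Commit the student only to pathways that move in the same direction with both methods.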